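Dear Mira,

When we set a deadline by the quickest examples we know, we end up calling the slower ones incapable.

Think of leaves given genes for making the bioplastic PHB. Fluorescent test proteins peak within five days, which tempts people to harvest then. The polymer seems to build far more slowly, so sound constructs look inactive. Delivering the genes again and waiting until day thirteen gives measurable product.

Any outcome that accumulates can be missed this way, which brings me to your project.

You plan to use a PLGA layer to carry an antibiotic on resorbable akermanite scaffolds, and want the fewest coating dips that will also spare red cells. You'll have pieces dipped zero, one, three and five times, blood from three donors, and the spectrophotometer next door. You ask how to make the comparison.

The published hemolysis protocols you'll find mostly stop within three hours. They are your fluorescent protein, and released hemoglobin is your polymer. Follow them and every group may look clean, persuading you that dipping adds no protection.

These ceramics can be uniformly non-hemolytic at one hour but cause extensive lysis by 24, in amounts that depend strongly on the coating. Their continuing chemistry in the tube is probably to blame. How many dips you need is something only measurement can tell you.

Unlike the leaves, your tubes need no second dose. Keep scaffold mass and volume constant, and prepare separate triplicates for 1 and 24 hours at 37 °C. Red cells age overnight, so give each time its own saline and water-lysed controls, along with cell-free scaffold blanks. Record both results, and pick the number of dips from the 24-hour one.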